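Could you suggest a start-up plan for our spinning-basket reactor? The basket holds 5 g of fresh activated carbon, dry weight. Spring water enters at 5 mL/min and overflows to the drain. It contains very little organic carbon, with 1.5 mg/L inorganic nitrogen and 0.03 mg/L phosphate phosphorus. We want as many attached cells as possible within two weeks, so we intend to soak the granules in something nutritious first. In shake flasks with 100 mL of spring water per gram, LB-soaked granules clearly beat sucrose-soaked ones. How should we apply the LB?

I would use sucrose. Your reactor is stirred like a flask, but its water is continually replaced, and that changes the mineral budget. LB wins in a flask because it brings its own nitrogen and phosphorus. Under flow, the water keeps delivering both while sucrose stays adsorbed, so sucrose can give several times more biofilm.

1. Calculate supply per gram as concentration × flow × time ÷ dry carbon mass. Eight days brings 11.5 L past each gram, carrying about 17 mg nitrogen and 0.35 mg phosphorus. Your flasks offered only 0.15 mg and 0.003 mg.

2. Compare this with demand. At a molar C:N:P ratio of 100:10:1, a load of 10 mg substrate carbon needs about 1.2 mg nitrogen and 0.26 mg phosphorus, and probably less because consumption is incomplete. Your reactor meets both figures. If a slower feed ever leaves you far short, raise the flow or compare both preloads in small flowing vessels.

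3. Shake the 5 g in 250 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Do not substitute acetate, which adsorbs poorly, or glucose, which washes off readily.

4. Confirm uptake as the fall in dissolved organic carbon concentration × volume ÷ dry mass, aiming for about 10 mg per gram.

5. Rinse briefly, fill the basket and start the feed, which also supplies the inoculum. Keep sending the overflow to the drain.

6. Harvest around day eight. Sonicate the granules and count cells per dry gram by flow cytometry, alongside unloaded carbon run the same way. Keep extraction identical, because one sonication can miss over half the cells.

The evidence comes from columns on one groundwater, so sample a few days either side to locate your peak. Expect a low-diversity biofilm whose advantage fades within about two months.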